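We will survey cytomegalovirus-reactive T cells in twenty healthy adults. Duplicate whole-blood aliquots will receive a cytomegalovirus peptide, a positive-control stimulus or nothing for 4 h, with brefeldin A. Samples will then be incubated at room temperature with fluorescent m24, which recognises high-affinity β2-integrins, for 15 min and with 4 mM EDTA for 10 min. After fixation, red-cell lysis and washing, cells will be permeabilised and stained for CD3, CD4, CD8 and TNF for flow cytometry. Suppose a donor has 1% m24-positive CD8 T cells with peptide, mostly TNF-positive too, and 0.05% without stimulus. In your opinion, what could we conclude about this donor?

I start with what the two signals mean. T-cell receptor engagement switches β2-integrins into the high-affinity form that m24 recognises, and brefeldin A traps newly made TNF inside the cell. Brefeldin A should not prevent the integrin change, since those molecules are already on the surface. Here the peptide gives twenty times the background, and two different responses largely coincide in the same cells.

I do wonder about the EDTA, because the active conformation depends on divalent cations. Added first, it would largely prevent m24 binding. But the antibody goes on first and stabilises the conformation it binds, so I expect it largely to survive ten minutes of chelation before fixation, while the EDTA helps separate adhering cells. Any loss would also lower the count, so it could not create this positive result. For the estimate to be badly low, many responders would have to lose their stain altogether, and I would see that as a large TNF-positive, m24-negative population in the same tube.

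Could the positive cells be bystanders activated by cytokines from a few true responders? That would have to explain most of the signal to change my reading. Four hours is short, brefeldin A suppresses cytokine secretion, and TNF production together with integrin activation points strongly to direct recognition, so I think it unlikely.

I would conclude that this donor has a clear, functional CD8 response to the peptide, involving about 0.95% of CD8 T cells after background subtraction. That is far above naive precursor frequencies and typical of cytomegalovirus memory, so the donor has very probably been infected and carries latent virus, which serology could confirm. It does not indicate active infection or establish protection, and because it covers one peptide, the total response to the virus may well be larger.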